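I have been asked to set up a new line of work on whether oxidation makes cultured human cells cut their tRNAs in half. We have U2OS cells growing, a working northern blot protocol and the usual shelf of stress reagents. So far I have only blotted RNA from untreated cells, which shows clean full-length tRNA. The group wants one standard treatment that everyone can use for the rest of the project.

What I need is a treatment whose halves disappear when I add an antioxidant. Sodium arsenite is customary, but N-acetylcysteine (NAC) does not stop the cleavage it causes, so I could end up crediting oxidation wrongly. Hydrogen peroxide gives few or no halves, which could make me dismiss oxidation altogether.

Yield depends on two events. Angiogenin and related RNases must leave their inhibitor, RNH1. Halves then build up further if oxidation inhibits RTCB, a ligase that probably reseals nicked tRNAs. Arsenite supplies only the release, and peroxide only the inhibition. Menadione supplies both, and NAC abolishes its effect, so this is my plan.

1. I will give the cells 100 µM menadione for 2 hours and harvest RNA. Adding arsenite would gain nothing.
2. Alongside, I will run vehicle, 5 mM NAC, and menadione plus NAC. The last should lack induced halves.
3. I will probe northerns for the 5′ halves of tRNA-Gly-GCC and initiator tRNA-Met.
4. I will reprobe for precursor tRNA-Tyr fragments, which collect when RTCB cannot join the exons, sometimes within 15 minutes.
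5. To see release, I will express C-terminally His-tagged angiogenin for 48 hours, stress the cells, immunoprecipitate the tag from cytoplasmic lysate and blot for both proteins. I am looking for less RNH1 per recovered angiogenin.

This picture comes from one line at single doses, and results elsewhere are mixed, so I will pilot it before anyone adopts it. Precursor fragments without halves would suggest that the RNases are still inhibited, while modest halves without those fragments would suggest active RTCB. I can separate the events with 500 µM arsenite, 1 mM peroxide and their combination, which should beat either alone.

NAC can react directly with menadione, so I also need rescue by a non-thiol antioxidant. I won't claim that arsenite involves no redox chemistry, or name angiogenin as the responsible enzyme without a knockdown or knockout.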